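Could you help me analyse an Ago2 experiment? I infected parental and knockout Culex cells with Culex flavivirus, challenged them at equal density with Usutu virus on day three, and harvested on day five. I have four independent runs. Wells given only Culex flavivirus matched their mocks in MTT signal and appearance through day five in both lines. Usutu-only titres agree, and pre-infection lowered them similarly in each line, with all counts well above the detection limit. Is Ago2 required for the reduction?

You can compare the lines directly. This design misleads when the first virus damages RNAi-deficient cells, so that poor challenger growth passes for exclusion. Both of your lines stayed healthy with that virus through harvest, so the ordinary analysis applies.

1. Convert the titres to log10 values and average technical replicates within each condition and run. The independent run is your unit of replication.
2. For each line in each run, calculate exclusion as log10(Usutu-only titre / pre-infected titre). A value of 1 means a tenfold reduction, and 0 means no reduction.
3. Report each line's mean with a 95% confidence interval. With four runs, use the mean ± 3.18 × the standard error. A knockout interval lying above zero supports exclusion in the absence of Ago2.
4. Subtract parental exclusion from knockout exclusion within each run, and calculate the mean difference and its interval in the same way. This shows how large a contribution from Ago2 remains compatible with your data. A nonsignificant difference alone does not establish that the effects are equal.
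5. Plot the individual runs, joining the paired values. Put your existing MTT results beside them as 100 × infected signal / mock signal, and state the titration's detection limit.
6. Include the usual evidence that the knockout lacks Ago2 function, as you would for any edited line.

If the knockout retains clear exclusion, write that Ago2 is not required for Culex flavivirus to suppress Usutu virus in these cells under these conditions. If the interval for the difference is also narrow and near zero, add that any contribution appears small. If it is wide, say that a partial contribution remains possible. Keep the claim to this virus pair and timing, and go ahead with the data you have.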